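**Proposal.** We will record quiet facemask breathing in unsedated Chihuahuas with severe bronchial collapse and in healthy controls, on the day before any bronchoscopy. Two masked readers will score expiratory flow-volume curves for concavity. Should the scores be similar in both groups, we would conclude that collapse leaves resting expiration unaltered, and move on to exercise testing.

**Review.** Drug effects on breathing are the obvious concern, but these dogs will be unsedated and recorded before bronchoscopy. My concern is that a claim about a whole event rests on a display with no time axis. When progress is charted by quantity, even a very long spell of near standstill shrinks almost to a point.

Severe collapse can produce just such a spell: a brisk emptying, then a faint flow lasting most of expiration, with no concavity. Your readers could agree perfectly and both miss it. Similar scores would show only similar loop shapes, and you might abandon a resting test that could work.

Please make the tail your primary measurement. Give the readers flow-time and volume-time plots of five to ten steady breaths per dog. Have them mark where flow falls below a quarter of its peak, and report the median share of expiration remaining after that mark. They should confirm that the pattern repeats and isn't a mask leak or resting pause. Keep concavity as a secondary outcome.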